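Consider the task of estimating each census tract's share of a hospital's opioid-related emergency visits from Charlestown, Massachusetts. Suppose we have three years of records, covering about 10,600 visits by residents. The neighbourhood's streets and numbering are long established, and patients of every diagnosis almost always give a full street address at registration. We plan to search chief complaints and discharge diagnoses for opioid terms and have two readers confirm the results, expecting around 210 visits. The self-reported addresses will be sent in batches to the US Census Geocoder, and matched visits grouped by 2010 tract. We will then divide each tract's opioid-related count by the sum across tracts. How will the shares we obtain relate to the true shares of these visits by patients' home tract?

Let's start with what the Census Geocoder was built for: conventional house numbers on named streets, matched to recorded address ranges. It struggles with new developments, rural routes, post office boxes and incomplete entries. We have long-established urban streets and nearly complete addresses, so our material suits it well.

Could opioid-related visits still fail more often, perhaps through homelessness or hurried registration? We're told that full addresses are almost always given across diagnoses, which leaves little room for that. Also, an even loss across tracts cancels when we divide by the total, so failures must cluster geographically to matter. Suppose, as a rough pessimistic case, we lose ten of 210 visits, all from a tract that truly has 63. Its share falls from 30% to 26.5%. With scattered failures, which are more likely, we'd expect shifts of about a point.

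We might also misplace an address on a boundary street, but tract assignment mostly needs just the correct block and side, so few visits should move.

We should therefore obtain shares close to the true shares of these visits by home tract, probably within a percentage point or two, without important systematic distortion. We can proceed as planned, selecting the 2010 tract geography and reporting the match rate.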